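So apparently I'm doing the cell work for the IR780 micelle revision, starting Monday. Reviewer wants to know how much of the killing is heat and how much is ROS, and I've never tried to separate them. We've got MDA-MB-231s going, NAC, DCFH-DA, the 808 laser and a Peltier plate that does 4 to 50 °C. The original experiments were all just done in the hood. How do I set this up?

Irradiate micelle-treated cells four ways: unmodified, cooled, with NAC, and with both. Rescue by cooling indicates heat, and rescue by NAC indicates ROS, though synergy means they needn't sum to 100%. Include matching dark and laser-only controls.

First, log temperature under the original hood conditions, and match that starting temperature, since starting at 37 °C could exaggerate killing. Then find a Peltier setting that keeps irradiated wells below 37 °C, avoiding unnecessary chilling. Replaying the original heating curve without light gives a heat-only comparison.

Pretreat with fresh, pH-adjusted 5 mM NAC for an hour, keep it present, and check that heating is unchanged. In parallel wells, load 10 µM DCFH-DA serum-free for 30 minutes, wash, irradiate and read immediately. Measure viability at 24 hours, washing first because NAC reduces tetrazolium reagents.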